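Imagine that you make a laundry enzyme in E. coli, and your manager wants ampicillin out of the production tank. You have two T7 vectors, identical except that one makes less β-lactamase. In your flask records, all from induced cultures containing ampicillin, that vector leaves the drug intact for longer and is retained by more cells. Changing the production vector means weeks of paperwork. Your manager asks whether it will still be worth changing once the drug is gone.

You might say no, assuming that the advantage came from longer selection. But ampicillin can disappear before most production happens, and the whole advantage can survive without it. So induce both vectors with and without the drug. Every few hours, divide selective colony counts by plain counts, using plates that both kinds of carrier tolerate. Subtract old from new in each medium. Similar gains mean that the benefit is independent of selection, probably through lower marker burden, although that remains unproven. That favors switching, but measure yield before promising more enzyme.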